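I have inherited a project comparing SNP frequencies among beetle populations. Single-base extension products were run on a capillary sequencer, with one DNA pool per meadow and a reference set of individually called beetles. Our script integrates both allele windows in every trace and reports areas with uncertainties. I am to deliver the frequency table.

A quick raw ratio could report alleles that a meadow lacks, because empty windows still collect baseline area. I will subtract each area's uncertainty first, discard weak assays, zero negatives, and calculate p = atan2(B, A)/(π/2) from what remains. That can tighten homozygotes while scarcely shifting heterozygotes. It is untested here, so I will compare cluster plots and watch rare alleles. Since heterozygote correction leaves the endpoints wrong, I will interpolate pools between the reference AA, AB and BB means as 0, 0.5 and 1, clamping beyond them.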